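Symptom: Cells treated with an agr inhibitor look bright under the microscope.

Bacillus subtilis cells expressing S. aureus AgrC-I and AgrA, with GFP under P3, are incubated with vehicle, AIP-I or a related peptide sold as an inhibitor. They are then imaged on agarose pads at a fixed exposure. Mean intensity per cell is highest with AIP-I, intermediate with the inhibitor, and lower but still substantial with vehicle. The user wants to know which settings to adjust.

This pattern can arise in the cells themselves. Basal AgrA activity lights up vehicle controls, sometimes leaving only a twofold range, and some native inhibitors activate AgrC-I in B. subtilis. AIP-III gives about 70% of AIP-I's increase. These sizes come from bulk fluorescence, so check them with your own imaging controls.

Hold the exposure constant and image cells given AIP-I with and without the peptide. Brightening alone but dimming in competition indicates partial agonism here. Confirm inhibition in an S. aureus reporter, because both direction and magnitude can change with the host.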